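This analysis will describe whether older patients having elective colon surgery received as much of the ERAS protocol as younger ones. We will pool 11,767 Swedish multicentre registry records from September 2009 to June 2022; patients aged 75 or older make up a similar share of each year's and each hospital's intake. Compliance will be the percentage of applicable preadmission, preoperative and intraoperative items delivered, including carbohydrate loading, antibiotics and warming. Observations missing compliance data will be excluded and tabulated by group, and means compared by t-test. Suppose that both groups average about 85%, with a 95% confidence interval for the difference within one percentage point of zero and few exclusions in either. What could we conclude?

We would conclude that patients aged 75 or older received, on average, essentially the same proportion of applicable ERAS items before and during surgery as younger patients, about 85%.

This reading rests on the narrow confidence interval, which excludes a mean difference of more than one percentage point in either direction. If roughly 15 to 20 items apply to a patient, one item is worth about five to seven points, so the largest compatible gap is about a fifth of an item per patient. That is positive evidence of similar delivery. With 11,767 records, the t-test will cope with scores that bunch near 100%, and the few exclusions leave little room for missing data to shift either mean.

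Adherence may well have changed over nearly 13 years. For that to distort the pooled comparison, however, one age group would need to be concentrated in the years of better or worse adherence. Older patients make up a similar share of every year's intake, so any general drift affects both means alike. The same reasoning applies to differences between hospitals, and pooling is appropriate for this question.

We will report both means, their difference with its confidence interval, and the exclusions by group. The finding will be stated as equivalent overall compliance with preadmission, preoperative and intraoperative care among registered elective colon surgery patients during the study period.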